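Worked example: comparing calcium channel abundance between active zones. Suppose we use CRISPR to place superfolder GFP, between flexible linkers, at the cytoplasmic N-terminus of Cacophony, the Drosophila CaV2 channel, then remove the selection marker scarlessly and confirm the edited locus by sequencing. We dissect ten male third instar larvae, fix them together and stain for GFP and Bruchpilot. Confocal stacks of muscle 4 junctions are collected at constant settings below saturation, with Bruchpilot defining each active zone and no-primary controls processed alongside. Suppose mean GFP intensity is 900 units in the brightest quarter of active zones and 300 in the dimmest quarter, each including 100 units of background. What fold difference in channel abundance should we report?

Because cacophony is on the X chromosome, your males carry only the edited allele, so GFP reports the channel pool without competition from untagged copies. That also means any effect of the tag on gating or trafficking would reach every channel. However, altered gating would not itself change fluorescence per channel, and a uniform trafficking effect would cancel in the ratio. To mislead you, the tag would have to redistribute channels substantially between active zones, and nothing here suggests that for a flexibly linked tag at the native locus.

Antibody access could also be poorer in crowded zones, compressing the range. With shared fixation, identical staining and unsaturated imaging, though, approximate proportionality is reasonable. Background is the correction that clearly matters, since it adds to both readings and would make the raw ratio only threefold.

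Subtracting it gives (900 − 100)/(300 − 100) = 4. You should report about a fourfold difference in Cacophony abundance, as measured by background-corrected mean GFP intensity, between the brightest and dimmest quarters of active zones.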